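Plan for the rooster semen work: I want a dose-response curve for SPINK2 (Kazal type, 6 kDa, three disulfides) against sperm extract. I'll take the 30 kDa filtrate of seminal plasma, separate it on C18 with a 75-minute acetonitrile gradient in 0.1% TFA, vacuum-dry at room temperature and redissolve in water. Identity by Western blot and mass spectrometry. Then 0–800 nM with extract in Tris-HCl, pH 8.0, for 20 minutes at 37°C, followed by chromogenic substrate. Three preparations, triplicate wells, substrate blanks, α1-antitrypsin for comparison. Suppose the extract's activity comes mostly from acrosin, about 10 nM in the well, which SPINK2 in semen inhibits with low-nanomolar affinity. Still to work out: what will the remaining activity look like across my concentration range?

Kazal inhibitors present a substrate-like loop on a small scaffold locked by three disulfides. Could acetonitrile, TFA or drying inactivate mine? Lasting damage would generally require broken or scrambled disulfides, and these acidic, nonreducing conditions preserve them. The solvents evaporate, so SPINK2 should be active once back in buffer.

Remaining activity should therefore fall steeply at the bottom of my range. With 10 nM acrosin and low-nanomolar affinity, I expect half-inhibition at roughly 5–20 nM, depending on substrate competition, and about 90% or more inhibition of acrosin by 100 nM. From there to 800 nM, the curve should flatten at whatever little activity insensitive proteases contribute. I will space doses closely below 50 nM and fit a tight-binding equation.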